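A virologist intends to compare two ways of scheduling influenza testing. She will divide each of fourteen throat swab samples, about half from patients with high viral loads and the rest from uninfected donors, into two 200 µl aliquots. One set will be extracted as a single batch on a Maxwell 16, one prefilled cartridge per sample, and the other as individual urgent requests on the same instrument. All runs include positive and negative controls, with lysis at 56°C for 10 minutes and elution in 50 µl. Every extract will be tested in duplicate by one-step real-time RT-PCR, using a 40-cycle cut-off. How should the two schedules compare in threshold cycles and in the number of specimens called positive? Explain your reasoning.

The two schedules should give essentially the same threshold cycles, typically within roughly one cycle for paired aliquots, and call the same seven or so specimens positive. The uninfected donors should be negative under both.

Each aliquot has the same input volume, lysis, chemistry and elution volume. Because each also has its own cartridge of reagents, recovery does not depend on how many positions are occupied. High-load specimens will cross the threshold well before cycle 40, so ordinary variation will not change their calls.

Batching does place strong positives beside negatives, which raises the question of carryover. That would require material to travel between cartridges, but the Maxwell 16 moves magnetic particles along each cartridge with a separate disposable plunger and elutes into a separate tube. There are no shared tips or fluid lines, so with normal handling, transfer is unlikely to add a positive.

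She can therefore choose on practical grounds, batching routine specimens for efficiency and running urgent ones singly for speed.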